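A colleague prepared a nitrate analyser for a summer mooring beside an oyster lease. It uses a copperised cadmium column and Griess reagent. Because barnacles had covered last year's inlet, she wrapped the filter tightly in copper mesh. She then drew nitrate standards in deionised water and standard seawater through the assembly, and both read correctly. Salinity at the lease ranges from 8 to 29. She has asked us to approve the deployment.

The mesh should come off first. Copper at the inlet can make this analyser read roughly 20–90% low while still drawing believable tidal curves. Thiols and chloride in estuarine water apparently hold leached copper as Cu(I), which destroys the diazonium intermediate before it becomes dye. That mechanism is inferred. Her standards lack thiols, so their success does not clear the mesh. Neither does the column's copper coating, which should stay metallic because cadmium corrodes first.

She should fit a 0.45 µm polyethersulfone filter with a plastic holder and guard, and replace the filter regularly.

If she wants to keep the mesh, she must draw fresh lease water spanning the salinity range through both intakes, with realistic standing times. Percentage bias is 100 × (copper/plastic − 1), judged against replicate scatter. She should also run that comparison with nitrate in artificial seawater containing 8 mg/L glutathione.

Once moored, the analyser needs checking against simultaneous bottles taken away from its inlet. A fixed correction will fail because the loss tends to grow with salinity.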